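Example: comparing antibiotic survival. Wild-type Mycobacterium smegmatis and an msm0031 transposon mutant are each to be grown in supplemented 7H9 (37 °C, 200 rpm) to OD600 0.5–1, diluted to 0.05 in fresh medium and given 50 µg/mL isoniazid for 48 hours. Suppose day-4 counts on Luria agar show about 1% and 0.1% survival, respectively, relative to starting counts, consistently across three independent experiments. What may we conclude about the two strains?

Start with what the counts measure. Each strain is compared with its own starting count, so small differences in inoculum cancel. The wild type falls by about two logs and the mutant by about three. An OD600 of 0.05 corresponds to very roughly ten million colony-forming units per mL, leaving around 100,000 and 10,000 per mL, respectively. Both are easy to count, and four days is ordinarily enough for M. smegmatis to form colonies.

The strains grew in separate vessels, so could a difference in their surroundings explain the gap? Isoniazid killing does depend on physiological state, and comparing a starved or oxygen-limited culture with an actively growing one could mislead. Here, however, both strains have the same medium, temperature and shaking, and both are taken during active growth over the same density range. They are then diluted ten- to twentyfold into fresh medium, which removes most of any difference in spent nutrients or secreted products. What remains is ordinary variation between flasks, which has no reason to favour one strain. To account for the result, it would have to produce a gap of about tenfold, in the same direction, in three independent experiments. That is implausible, and the difference can be attributed to the strains.

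The size of the effect is the ratio of the surviving fractions, 0.1% divided by 1%, or one tenth. Restoring an intact copy of msm0031 would be the usual next step for assigning the phenotype to that particular gene, but the comparison between the strains already stands.

We may conclude that the msm0031 transposon mutant reproducibly survives 48 hours in 50 µg/mL isoniazid about tenfold less well than the wild type under these conditions.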